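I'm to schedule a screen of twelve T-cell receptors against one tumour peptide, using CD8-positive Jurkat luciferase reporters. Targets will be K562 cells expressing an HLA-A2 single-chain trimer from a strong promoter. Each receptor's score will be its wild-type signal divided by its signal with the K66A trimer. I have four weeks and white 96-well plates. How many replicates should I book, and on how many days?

Before counting wells, I should look at that denominator. It assumes that one substitution leaves nothing working, yet overproduction can make a crippled protein effective. I remember that an enzyme's active-site mutant can halt yeast growth just as the normal enzyme does when both are heavily expressed, probably through a trace of surviving catalysis.

My strong promoter could do likewise for a weakened ligand. Receptors that tolerate K66A would get inflated denominators, and I might drop excellent candidates. Replication would only make that bias more precise.

K66A can leave recognition in trimers, and tethering the peptide doesn't guarantee normal surface expression either. V152E is the better first choice, although it is supported for just two specificities on CHO targets, so my system needs a pilot. I'll spend the opening fortnight making V152E in the cognate trimer and testing every receptor against it by transient transfection, at high surface levels matched to wild type. Each signal must equal that with untransfected K562, or I'll try other helix substitutions for that receptor. Then I'll book triplicates on three days, adjusting for the pilot's scatter, with the validated mutant as denominator.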